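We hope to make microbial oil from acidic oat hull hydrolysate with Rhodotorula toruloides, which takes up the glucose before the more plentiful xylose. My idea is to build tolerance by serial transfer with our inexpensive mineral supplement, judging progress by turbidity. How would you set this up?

Check xylose first, because tolerance can hide poor sugar use. Engineered Saccharomyces evolved in cheaply supplemented sulfite liquor can leave nearly all of it, plausibly through selection in cultures that stall early. To see whether Rhodotorula is at risk, grow the parent at its hydrolysate limit with minerals or yeast extract, measuring xylose at transfer. Unless mineral cultures keep finishing it as concentration increases, include several lines with 10 g/L extract, transferred at an OD600 of about 20 or more. Screen isolates on minerals, and select by xylose consumption in your production hydrolysate.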